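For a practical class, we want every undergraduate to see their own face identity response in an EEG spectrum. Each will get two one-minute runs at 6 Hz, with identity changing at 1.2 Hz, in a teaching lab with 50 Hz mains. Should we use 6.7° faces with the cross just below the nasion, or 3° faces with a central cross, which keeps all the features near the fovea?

People usually fret about mains hum in a classroom, but 50 Hz lies far from the low oddball harmonics you'll be summing.

What separates your options is how much detail a single glance can deliver. A miniature pattern fits within the sharpest part of vision, yet its distinguishing marks shrink too, which may be why it can evoke a weaker discrimination response.

Your students get a sixth of a second per face, and little recording time to rescue a faint signal. With the compact version, many would go home wrongly suspecting that they're bad with faces.

At 3°, central fixation gives a significant identity response in only about half of people, and just one in seven or so would pass at all of five positions. Take the 6.7° option, which is where detection plateaus. Fixating just below the nasion is sensible, although the evidence that it beats other spots is thin. Expect roughly six students in seven to reach z > 1.64, and offer the rest another go while fixating an eye, the nose or the mouth.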